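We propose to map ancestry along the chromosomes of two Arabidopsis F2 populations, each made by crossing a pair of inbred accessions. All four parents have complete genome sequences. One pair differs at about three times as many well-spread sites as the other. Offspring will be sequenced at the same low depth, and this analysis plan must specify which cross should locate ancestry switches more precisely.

We expect sharper calls from the more divergent cross. Divergence fails as a guide to expected accuracy in human MOSAIC fits, where unseen sources are inferred through surrogate donor panels and Rst is worth calculating. Here the parents themselves are sequenced, so every fixed difference marks ancestry directly, and more differences mean more informative reads around each crossover. We will list the sites that distinguish each parental pair, count parental alleles in the offspring, and call segments with a standard hidden Markov model. The more divergent cross will be our first choice for locating switches.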